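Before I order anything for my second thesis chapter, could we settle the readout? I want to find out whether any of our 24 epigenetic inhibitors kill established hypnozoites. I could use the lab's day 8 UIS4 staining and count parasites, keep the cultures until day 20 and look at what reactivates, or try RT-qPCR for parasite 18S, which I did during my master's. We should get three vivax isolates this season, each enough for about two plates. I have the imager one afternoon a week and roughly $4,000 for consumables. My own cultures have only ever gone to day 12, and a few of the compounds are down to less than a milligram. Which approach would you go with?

I would go with UIS4 staining and counting. It distinguishes hypnozoites from schizonts, already works in your lab and lets fixed plates wait for your imager slot. Its weakness is that dying parasites can still stain at day 8, so I would add a day 12 endpoint, which your cultures already reach.

Assuming 384-well plates, I would use the isolates like this.

1. Screen all 24 compounds on the first isolate at 10, 1 and 0.1 µM in triplicate, on two identical plates. Dose on days 5 to 7, once hypnozoites are established, then fix one plate on day 8 and the other on day 12 to catch slow killing.
2. Take the best six or so, judged at nontoxic doses, into eight-point, threefold dilution series on the second isolate, using the more informative endpoint.
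3. Confirm them on the third, which also serves as your reserve if an infection fails.

Give each plate at least 16 DMSO wells and eight of 200 nM nigericin (monensin varies more with hepatocyte lot), and avoid the edges. Count hepatocyte nuclei too, because epigenetic inhibitors can be toxic enough to mimic a hit. Toxicity can also hide one, possibly because sick hepatocytes fail to clear damaged parasites. Treat wells losing roughly 20% or more of their nuclei as unresolved, whatever the parasite count, and check lower doses before dropping the compound. If counts rebound where nuclei fall, plot those points but leave them out of the EC50 fit.

Score small forms and schizonts separately, since fewer hypnozoites with more schizonts could mean activation. If controls give fewer than about 20 hypnozoites per well, use more replicates and fewer doses next time.

Your scarce compounds should be ample, as 0.5 mg at a molecular weight of 500 makes 100 µL of 10 mM stock. Dissolve them in their vials and freeze aliquots. Price the hepatocytes first, since they will probably dominate your budget, and reserve a single lot known to support vivax.

Reactivation at day 20 is stronger evidence that no viable hypnozoites remain, but I would save it for your best two or three hits, after practising with uninfected cultures. I would skip 18S RT-qPCR, which suits total parasite burden, because schizont RNA would swamp the hypnozoite signal.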